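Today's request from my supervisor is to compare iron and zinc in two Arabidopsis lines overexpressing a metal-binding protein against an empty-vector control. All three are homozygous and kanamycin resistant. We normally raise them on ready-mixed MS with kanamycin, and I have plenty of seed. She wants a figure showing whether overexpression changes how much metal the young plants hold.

My first instinct is to pour our usual plates, but ready-mixed MS sometimes contains citrate, which the published formula lacks. Citrate can pull seedling iron down, adding to kanamycin's effect, and can shift zinc in one genotype more than another. The empty vector cannot correct for an unequal response.

Homozygous seed needs no selection, so I'll drop the kanamycin. The main change is to weigh out standard MS salts myself and make citrate its own treatment. One batch becomes three media, with 0, 50 and 100 µM citrate, each adjusted to pH 5.7. Our usual powder makes a fourth, and I'll ask its maker about chelators.

All three lines go on everything, in triplicate pools of around 200 seedlings collected on day 10. The figure will show each line's metal content relative to the control on each medium, backed by a line-by-citrate interaction test. Any citrate-dependent difference gets labelled conditional. This concern rests on very limited work with a transporter mutant, so our ratios may well stay flat.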